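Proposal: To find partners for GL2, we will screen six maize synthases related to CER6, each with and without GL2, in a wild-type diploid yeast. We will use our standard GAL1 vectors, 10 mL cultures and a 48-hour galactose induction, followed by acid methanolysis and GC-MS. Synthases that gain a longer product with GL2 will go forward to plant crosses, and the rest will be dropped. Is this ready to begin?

Review: Candidates here are eliminated for failing to do something in one standard set of conditions. A screen of that design works only if those conditions let true positives show themselves. Otherwise it discards good and bad candidates together, while every culture appears to have behaved normally.

The pass mark is a longer chain, and for maize proteins this induction can suppress precisely that sign. Working pairs accumulate about double the very long chain fatty acids yet go no further than 28:0, the limit of the host. Genuine partners could all be dropped.

I would revise before starting, because the choice of expression regime can turn an extending pair into one that merely makes more. Such pairs reach 30:0 using GPD, glucose and 72 hours, and with the reason unresolved, the screen should copy all three. Clone into high-copy GPD vectors, retain the diploid, and grow in selective medium at 30°C. Add empty-vector and GL2-only controls, and confirm that trace 30:0 is detectable. Repeat in a second diploid, and list any synthase that still gains only in amount as unresolved, with its promoter, medium, time and host.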